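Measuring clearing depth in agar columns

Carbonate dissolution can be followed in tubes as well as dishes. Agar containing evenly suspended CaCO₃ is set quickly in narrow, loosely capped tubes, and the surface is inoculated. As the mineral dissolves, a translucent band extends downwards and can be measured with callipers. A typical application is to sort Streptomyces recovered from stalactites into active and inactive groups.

No isolate should be classed as inactive until it has been grown on minimal medium without added sugar. Glucose, though helpful in dilute nutrient agar, can inhibit dissolution in minimal medium, and its routine inclusion may misclassify the majority of active strains. Set up minimal agar columns with 2 g/l CaCO₃ in pairs, one lacking sugar and one containing 5 g/l glucose. After four weeks at 28°C, read both against sterile columns. A band in either counts. The sparse evidence comes from plates, so use the paired depths to verify the effect in tubes.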